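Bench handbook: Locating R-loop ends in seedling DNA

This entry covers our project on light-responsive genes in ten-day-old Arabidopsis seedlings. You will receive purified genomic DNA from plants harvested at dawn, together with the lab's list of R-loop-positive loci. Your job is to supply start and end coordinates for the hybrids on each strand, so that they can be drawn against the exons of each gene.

1. Incubate DNA with 5 U of TaKaRa mung bean nuclease in 100 µl at 37 °C overnight. It clears the displaced strand and severs junctions, and most hybrids survive. Restriction enzymes would leave edges at their own sites.
2. If the enzyme runs out, reorder it. S1, dsDNase and dsDNA Fragmentase give poorer maps and can misplace boundaries even in short digests. Other S1 conditions might work but would need validation.
3. Extract with phenol-chloroform to remove the enzyme, then sonicate to roughly 250 bp for sequencing.
4. Capture with S9.6 and build a single-stranded DNA library to preserve strand identity.
5. Call ends where read starts accumulate, because sonication breaks are dispersed.
6. Include an RNase H-pretreated sample, which should lose its signal, and a restriction-digested sample, which should show matching loci and strands with generally broader peaks.
7. Verify placement, since support for base-level precision is limited. Digest 10 ng of a synthetic half R-loop with 20 U for ten minutes at 37 °C, then capture and sequence it. Reads should begin at its known junction.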